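Read a leaf immunoblot hastily and you may discover a protein complex that isn't there. A band near 50 kDa that vanishes with reductant looks like your target bonded to a partner. Yet it can be nonspecific signal, probably on the abundant protein Rubisco, by an unknown mechanism.

Likewise, on blots of cells expressing the tubulin-modifying enzyme TTLL11, another modified protein runs between the two tubulins. Count it as tubulin, and defective enzymes look active. Both mistakes let a position stand for an identity.

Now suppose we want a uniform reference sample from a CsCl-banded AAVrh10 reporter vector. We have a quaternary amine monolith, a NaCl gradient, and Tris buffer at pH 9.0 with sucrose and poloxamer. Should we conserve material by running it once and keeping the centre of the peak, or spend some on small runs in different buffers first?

Keeping the centre also trusts position, and whatever elutes there will be counted as the expected particle. Our peak corresponds to the band. The possible intruder is known from AAV8: full capsids with an exposed VP1 N-terminus, only slightly more deamidation, and apparently lower potency. They survive CsCl banding and, without magnesium, largely overlap the main peak. If AAVrh10 behaves similarly, trimming would leave a mixture labelled uniform.

So take the second route. The blots couldn't tell us which ingredient to vary, but for AAV8, 10 mM MgCl₂ resolves these particles as a late peak, while 2 mM is unverified. Compare 2, 5 and 10 mM in both buffers. Probe intact particles from each fraction with an antibody to the VP1-unique region, and exclude any late peak that it marks.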